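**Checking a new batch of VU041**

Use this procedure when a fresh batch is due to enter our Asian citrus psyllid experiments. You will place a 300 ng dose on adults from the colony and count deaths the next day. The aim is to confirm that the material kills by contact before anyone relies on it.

1. Prepare ethanol containing 0.01% v/v Tween-80. The surfactant boosts VU041's topical potency over tenfold, and without it a good batch can seem inactive even at higher doses.
2. Dissolve the batch in this at 1.5 mg/mL and apply 200 nL per chilled adult's abdomen, which supplies 300 ng.
3. Give controls the identical vehicle, Tween-80 included, to reveal deaths from the carrier or handling. Expect under 10%.
4. Compare mortality at 24 hours and record the vehicle, because potency depends on it. Never reject a batch on an ethanol-only test.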